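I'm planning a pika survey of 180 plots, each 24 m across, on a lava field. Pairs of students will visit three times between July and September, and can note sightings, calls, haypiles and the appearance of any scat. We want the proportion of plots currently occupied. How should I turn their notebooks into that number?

You'll have hundreds of judgment calls, many made where there is nothing to find. If an analysis believes them all, a trickle of mistakes becomes a substantial count. Something similar can happen when viral RNA is sequenced from an artificial bloodmeal: rare base changes, probably chemical damage, pass the filters and inflate the apparent diversity.

Your equivalents are old sign that looks fresh and calls that seem nearer than they are. Rates vary by region, but if roughly one visit in ten to an empty plot yields a record, three independent visits will mislabel about a quarter of those plots. The population would look too widespread.

Give each sign its own yes-or-no column per visit, scoring old sign and calls not clearly inside as zero. Then grade what remains. A confident sighting, fresh mucus-bound scat, or fresh scat together with a fresh haypile is unambiguous. Other fresh scat, haypiles alone and calls are ambiguous. Hearing a live pika doesn't establish which side of the line it is on.

Fit an occupancy model with true and false detection probabilities for each sign, allowing no false detections among unambiguous records. These pin down some plots as occupied, making the two rates separable. Finally, refit with scat-plus-haypile downgraded, because that rule rests on expert judgment.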